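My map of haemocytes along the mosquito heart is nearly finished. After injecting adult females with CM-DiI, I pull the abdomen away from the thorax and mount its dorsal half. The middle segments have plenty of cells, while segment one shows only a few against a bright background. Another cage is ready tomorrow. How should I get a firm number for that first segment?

That background is probably flight muscle, which incorporates CM-DiI once torn and conceals nearby haemocytes. More of the same mounts would repeat the undercount.

Tomorrow, leave the abdomen attached and the thorax uncut. After labelling, chill each female, secure her back upwards without squashing her, and part the wings. Count segment one immediately through the dorsal cuticle. Report that number, acknowledging that depth and pigment can still hide cells. Then dissect and recount several of the same females. Lower counts beside newly fluorescent fibres would support this explanation.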